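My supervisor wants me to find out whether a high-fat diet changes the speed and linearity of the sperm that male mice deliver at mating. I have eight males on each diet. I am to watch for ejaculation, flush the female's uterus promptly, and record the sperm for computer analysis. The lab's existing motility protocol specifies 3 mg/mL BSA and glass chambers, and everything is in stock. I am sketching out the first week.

That protocol was presumably written for epididymal sperm. With fresh ejaculates, I should be prepared for something like three cells in four to cling to the glass by the head, even in BSA. If just half stayed tethered, mean straight-line velocity would roughly halve, and I could mistake a dietary effect on adhesion for one on propulsion. Deleting those tracks might leave an odd subset. Waiting won't rescue me either, since many stay stuck for hours and those that escape may be hyperactivated.

So week one goes to the surface. I'll dip warm, clean slides and coverslips into molten 0.5–1% aqueous agarose, drain and dry them, and mount them facing inward about 100 µm apart. Then I'll rehydrate with 37°C medium and remove the excess.

I can't assume this works. A fresh uterine sample goes into coated and untreated chambers side by side, and I'll score both temporary and lasting attachment. My target is roughly 10% or less with undiminished beating, with poly-HEMA as the fallback.

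After that, I'll film at one short, fixed delay, analyze free tracks and record each male's stuck fraction. Should the diets differ in sticking, I'll also run the numbers with all tracks included.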